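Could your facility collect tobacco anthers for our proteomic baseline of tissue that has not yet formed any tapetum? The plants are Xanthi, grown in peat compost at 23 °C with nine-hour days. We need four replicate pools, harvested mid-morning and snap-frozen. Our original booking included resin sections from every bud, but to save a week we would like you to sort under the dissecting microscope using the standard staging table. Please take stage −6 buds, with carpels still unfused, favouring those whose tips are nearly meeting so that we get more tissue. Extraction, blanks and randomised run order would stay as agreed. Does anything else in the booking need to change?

A stage −6 bud is only a millimetre or two long, and its anthers are a fraction of that, so the wish for more tissue is understandable. But how much developmental room is there for choosing larger ones?

Very little. The anther wall layers, including the tapetum, are being laid down around the passage from stage −6 to −5, roughly when the carpels fuse. Buds whose carpel tips nearly meet sit against that boundary. Only about one round of cell division separates a precursor layer from a young tapetum, and carpel shape reports on a different organ. A mismatch of a day could matter, and the table cannot promise that precision for Xanthi under these growth conditions.

Would a few advanced buds be diluted away? An anther 30% larger in each dimension contributes over twice the tissue. If one bud in five were that far ahead, those buds would supply about a third of the pool. Young tapetum would still be a small share of total protein, but the baseline is supposed to contain none, and early tapetal proteins are just what a later comparison could then miss. All four pools would share the bias, so their agreement would offer no reassurance.

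The other conditions raise little concern. A fixed harvest time limits daily variation, and freezing is effectively instantaneous beside development. Blanks and randomisation deal with analytical artefacts, although neither reveals which cell layers were harvested. Only the sections did that, and they are being dropped just as selection moves towards the riskiest buds. Sectioning every bud is probably unnecessary, however, if a conservative cutoff can be established on these plants.

The booking should therefore change to younger buds with clearly separated carpels, with more buds collected to make up the mass. Before harvesting, resin-section about a dozen measured buds spanning early to late −6. Set the cutoff comfortably below the first size showing any tapetal layer, then sort by dissecting microscope. If even early −6 buds show that layer, collect at −7.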